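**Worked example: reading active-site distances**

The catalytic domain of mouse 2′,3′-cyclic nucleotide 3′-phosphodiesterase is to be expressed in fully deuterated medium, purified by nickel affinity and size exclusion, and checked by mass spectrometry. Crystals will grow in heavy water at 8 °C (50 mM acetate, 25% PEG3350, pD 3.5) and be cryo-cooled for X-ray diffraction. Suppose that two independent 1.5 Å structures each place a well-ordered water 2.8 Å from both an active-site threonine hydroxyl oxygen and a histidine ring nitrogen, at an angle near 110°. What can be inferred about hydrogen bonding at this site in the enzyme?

X-rays scatter from electrons, so these maps locate the oxygen and nitrogen atoms, while deuterium is essentially as hard to see as hydrogen. The evidence for hydrogen bonding is therefore geometric. For well-ordered atoms at 1.5 Å resolution, distances should be good to roughly 0.1 Å. Contacts of 2.8 Å are typical of hydrogen bonds, and an angle near 110° suits tetrahedral coordination of water. Without hydrogen bonding, these atoms would be expected to sit at roughly 3.2 Å or more, or the site would be empty or disordered.

One concern is that the peak might be something other than water. Sodium would usually lie nearer 2.4 Å from its ligands, while chloride would lie nearer 3.1–3.2 Å and give much stronger density. Ordered acetate or PEG would show additional connected atoms. An isolated peak with the same geometry in two structures makes these alternatives unlikely.

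Another concern is whether the crystal represents the working enzyme. Deuteration and cooling generally alter such distances far too little to change the assignment. Acidity matters more, because at pD 3.5 the histidine is probably protonated, whereas it may be neutral during catalysis. A ring nitrogen can hydrogen bond to water in either state, at much the same distance, so this limits conclusions about the direction of the bond without undermining its presence.

The supported inference is that an ordered water bridges the threonine hydroxyl and the histidine nitrogen through two hydrogen bonds of ordinary length in the crystallised enzyme. The histidine probably donates at this pD, but that comes from chemistry, since the distances establish neither protonation nor donor and acceptor roles. Assigning those directly would require neutron diffraction, ideally nearer the working pH if the aim is to explain catalysis.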